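One splice donor mutation can leave a fluorescent reporter on

In an intron-split GFP plasmid with consensus bases flanking the splice donor, cells still fluoresce after any single substitution in the first two intron bases. The usual one-base mutation therefore gives you a dark control that glows, or a base editing sensor that is on before editing. Whether these mutants match the parent's brightness isn't established.

This tolerance depends on the flanking bases, and altering both flanks can silence even a canonical donor. Strong flanks probably preserve U1 pairing, and high plasmid copy number may lift inefficient splicing over the flow cytometry gate, but neither explanation is established. Some single mutants may simply splice efficiently.

Whatever the explanation, change both donor bases to make a dark control. This turns fluorescence off, though it isn't established for every possible double mutant.

For an editing sensor, choose a double mutant that one edit converts to a tolerated single mutant. The edit need not restore the canonical donor. One construct can report both editor types if adenine editing restores the first base and cytosine editing restores the second.

A workable way to select a sensor is to clone several off states and their expected edited products. Transfect them without editor, and keep pairs with a background-level off state and a strong on state. Also clone and test bystander edits, because one in the neighboring exon can destroy fluorescence.

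If you want to keep a single mutant, or use another system, check first. Separately transfect the parent, single mutant and double mutant in triplicate, with a transfection marker and no editor. Include a marker-only control. Compare percent positive and intensity at three days. Provided the parent is bright, use the single mutant if it is dark. If only the double mutant is dark, use that. If both glow, check gating and splicing-independent fluorescence. This identifies a usable off state but does not explain the signal.

This behavior is known for one mouse Vim intron on plasmids in HEK293T and N2a cells. Two single-mutant donors also give signal from an integrated HEK293T reporter and occur as rare functional human donors. General tolerance isn't established for other introns, verified single-copy reporters or endogenous genes.

One mutation is enough when it destroys the fluorescent protein itself, and one donor change can be enough when a flank is already weakened. Not every flank change counts, however: adenine-to-guanine changes at intron positions three and four can leave a single mutant on.

If your donor has consensus flanks, change both bases. Rely on a single change only after you have seen that construct stay dark in your own cells.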